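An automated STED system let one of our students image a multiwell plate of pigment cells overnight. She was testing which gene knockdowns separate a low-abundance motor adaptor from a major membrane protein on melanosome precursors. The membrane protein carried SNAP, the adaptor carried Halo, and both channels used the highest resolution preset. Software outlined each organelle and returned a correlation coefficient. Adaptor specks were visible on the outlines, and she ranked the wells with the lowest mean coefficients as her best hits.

Her ranking may simply identify wells with less adaptor. Only some tagged molecules take up dye, and each STED spot samples very few of them. The specks can sit on the correct membrane while their spacing is mostly accidental.

Such noise shrinks the measured correlation to about the true value multiplied by √(q1 × q2), where q1 and q2 are the real fractions of variance in the two profiles. A knockdown that lowers adaptor abundance lowers its q and looks like separation. Imaging more organelles only makes the biased mean more precise.

The main repair is to change the labels and the preset. She should put Halo on the membrane protein, since it tends to label more densely than SNAP, and image it by STED with a permeable dye such as silicon rhodamine. She should fuse the adaptor to GFP and program a confocal scan before each STED scan, with a registration check.

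Before running another plate, she should pilot the wells with the least adaptor. Confocal GFP is favoured on observed signal quality, without a measured bias to back it, so this check matters. Her adaptor-Halo cells can confirm location by STED. Dual STED would be suitable for correlation only if both profiles were adequately labelled and reproducible, and repeat frames cannot expose missing labels.

The software should then trace the STED outlines, sample both intensities, and calculate Pearson's r for each organelle. Each well's report should show the distribution of r, adaptor intensity, and values from circularly shifted profiles. It should also compare mean adaptor intensity on exposed membrane and at contacts, since redistribution can go unnoticed and unresolved neighbours can raise r.

Finally, she should match culture time and organelle size. The screen will resolve co-distribution only to roughly 250 nm, so low coefficients from dim or smaller organelles should not count as hits.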